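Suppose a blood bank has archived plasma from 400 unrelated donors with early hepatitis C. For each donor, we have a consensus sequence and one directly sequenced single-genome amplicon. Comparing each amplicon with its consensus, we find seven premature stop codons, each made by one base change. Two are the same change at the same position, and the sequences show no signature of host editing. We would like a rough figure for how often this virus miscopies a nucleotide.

Ordinarily you would count every stop as a fresh mutation, and that overcounts when a defective genome persists within a host and you sample several of its descendants. But look at our sampling. Each donor contributed one genome, so even the matching pair comes from two unrelated infections. There is nothing to merge. Count all seven, add up the possible stop-creating substitutions across the 400 genomes to get T, and calculate 3 × 7/T, with an exact Poisson interval. The figure may still run high, since even a lone stop can be inherited or introduced during reverse transcription.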